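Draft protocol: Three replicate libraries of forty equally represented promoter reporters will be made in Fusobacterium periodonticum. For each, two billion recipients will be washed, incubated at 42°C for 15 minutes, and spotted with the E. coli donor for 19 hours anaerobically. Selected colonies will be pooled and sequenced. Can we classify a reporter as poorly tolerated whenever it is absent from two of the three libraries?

Comments: This rule treats absence as biology, which requires that everything had ample opportunity to get in. When entry is rare, items go missing by chance, and a stress step offers no assurance against that, because what stimulates mating in one species can be useless in the next.

I can't give a rate for your organism, but its relative F. animalis manages only 10^-8 to 10^-7 transconjugants per untreated recipient. That would mean 20 to 200 per library. At the low end, over half of your reporters would be condemned even if all were harmless.

In one F. animalis strain, your heat treatment adds nothing significant, whereas ethanol raises efficiency roughly fourfold by an unknown mechanism. Whether F. periodonticum responds likewise needs testing before you adopt the rule.

1. Divide at least three independent recipient cultures into untreated, heated and ethanol portions.
2. Give the ethanol portions 12% (vol/vol) for 15 minutes, and wash them before the donor goes in.
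3. Count viable cells before and after treatment. Pick the condition with the most transconjugants per mating, since killing can flatter the per-recipient figure.
4. Divide 270, the approximate number needed for a 95% chance of all forty, by your measured efficiency. Use more than that many recipients in each library, to allow for siblings and uneven pooling.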